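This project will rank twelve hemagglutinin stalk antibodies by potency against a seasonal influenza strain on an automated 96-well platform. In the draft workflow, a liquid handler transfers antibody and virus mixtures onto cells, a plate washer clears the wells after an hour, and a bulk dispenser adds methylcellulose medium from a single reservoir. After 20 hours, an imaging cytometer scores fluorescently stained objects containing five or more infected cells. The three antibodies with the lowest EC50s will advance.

The single reservoir means that no antibody is present while the scored objects grow. Stalk antibodies can act mainly during that spread, so EC50s could be inflated about tenfold, and unevenly. We will therefore dose each well's methylcellulose with antibody at its full final concentration. Rankings will come from fitting 100 × (1 − treated objects / untreated objects) against log concentration. Support for dropping the premixing step is limited, so we will drop it only for antibodies whose overlay-only and continuous-exposure EC50s agree within the variation of triplicates.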